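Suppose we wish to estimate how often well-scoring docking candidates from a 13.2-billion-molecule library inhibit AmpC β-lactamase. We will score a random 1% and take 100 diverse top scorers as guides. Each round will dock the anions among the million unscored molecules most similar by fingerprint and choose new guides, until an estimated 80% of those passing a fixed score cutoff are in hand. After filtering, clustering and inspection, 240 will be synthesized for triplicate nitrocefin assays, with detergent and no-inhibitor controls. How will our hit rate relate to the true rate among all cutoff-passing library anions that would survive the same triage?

Our hit rate should be a reasonable estimate of the true rate, with any bias from the search probably no larger than the sampling error of testing 240 compounds.

The point to weigh is that similarity searching does not recover candidates at random. It favours families resembling the guides and tends to miss isolated chemotypes. To change the answer much, the missed molecules would have to be both numerous and very different in how often they inhibit. Here they make up only about a fifth of the total, a figure we can reasonably trust because it comes from a random sample. They also pass the same score cutoff, and no assay results steer the search, so there is no strong reason to expect a large difference in activity.

For a rough illustration, suppose that 25% of recovered candidates inhibit. If the missed fifth were active only half as often, the overall rate would be 22.5%, and if they were active one and a half times as often, it would be 27.5%. Clustering could give rare chemotypes more weight, but even raising the missed share to a third would make the shift only about four percentage points. By comparison, 60 hits among 240 gives a 95% confidence interval of roughly 20% to 31%.

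With detergent suppressing false hits from aggregation, we can report the observed fraction and its confidence interval as our estimate for cutoff-passing anions that survive this triage.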